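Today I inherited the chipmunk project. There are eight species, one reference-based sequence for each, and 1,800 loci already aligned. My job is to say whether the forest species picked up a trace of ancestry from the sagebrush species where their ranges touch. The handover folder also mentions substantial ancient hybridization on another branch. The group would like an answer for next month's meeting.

Ordinarily I would give bpp three species, but with one sequence each, convincing support for a trace of introgression might disappear, or return, as I add species and events. So I will queue all eight first, then assorted triplets and five-species sets spanning the ancient hybridization. After checking for other large events, I will fit the bigger sets with those events included and omitted. I will say yes only if Bayes factors stay over 100 everywhere. The evidence is too thin to crown even the eight-species run, so a split verdict goes to the meeting as unresolved.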